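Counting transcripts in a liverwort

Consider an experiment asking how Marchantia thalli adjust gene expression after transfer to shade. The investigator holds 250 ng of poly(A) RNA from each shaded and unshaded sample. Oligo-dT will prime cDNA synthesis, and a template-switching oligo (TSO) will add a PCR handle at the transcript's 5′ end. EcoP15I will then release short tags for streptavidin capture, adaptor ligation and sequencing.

Two oligos in this experiment need 5′ biotin-TEG: the TSO and the oligo-dT primer. On the TSO, the group allows tags to be captured. On the primer, it reduces unwanted products containing the primer's own sequence.

Labeling the TSO alone looks cleaner, since only one end of each cDNA would stick to the beads. A contaminant, however, matters only if it survives capture, PCR and size selection together. A biotinylated poly(A)-end fragment passes capture but lacks the TSO handle needed for exponential growth. By contrast, if reverse transcriptase copies an unprotected primer and switches onto the TSO, the product has both biotin and handle. A bulky end group may prevent that switch, although this explanation has not been tested.

The investigator should thus modify both oligos, keep the handle exclusive to the TSO, and amplify the captured material from that handle and the ligated adaptor. The advice does not extend to shared handles or selection by capture alone. As the improvement has not been quantified, a liverwort pilot should measure the share of raw reads containing primer sequence on either strand.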